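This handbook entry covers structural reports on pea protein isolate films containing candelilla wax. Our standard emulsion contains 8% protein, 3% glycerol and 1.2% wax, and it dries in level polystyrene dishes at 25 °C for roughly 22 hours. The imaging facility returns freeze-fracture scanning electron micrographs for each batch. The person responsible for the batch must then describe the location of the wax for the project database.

Do not classify a batch from the facility images alone. They mainly display relief, so a film can appear compact, full of globules and free of layers while carrying separated wax on both faces. Steps 3 and 4 matter most.

1. Mix Sudan III into the melted wax before making the emulsion, and cast it alongside a wax-free control. The dye marks the lipid. Follow the standard schedule, because drying speed can alter where wax goes.
2. Keep a capped tube of the dyed emulsion at 25 °C for at least 22 hours. A red cream layer signals a tendency to separate, which fracture images cannot rule out.
3. Cut across both films and examine the sections with differential interference contrast optics at about 200×. Look for red bands at the air edge and the dish edge. Upward creaming does not exclude a substantial bottom band. A rim that also appears in the control is probably optical.
4. Mount separate pieces air side up and dish side up for SEM at 1000–2500×. Look for porous crusts or irregular deposits over protein particles. Visit several areas, since one field can fall between patches.
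5. Measure water contact angle, gloss and water vapor permeability on both films. Surface wax tends to raise the first and lower the other two. Treat agreement as support only, because lipid chemistry and roughness contribute.
6. Record "partly stratified with some dispersed wax" when bands accompany internal globules. Record "dispersed" when dye extends through the thickness and the surface findings agree.
7. If only fracture images are available, record that globules were seen, that no layers were resolved and that enrichment at either face remains possible. Make no claim about emulsion stability.

These precautions rest on limited, qualitative evidence. Repeat them after adding an emulsifier, reducing droplet size or speeding up drying, as any of these may produce a truly dispersed film.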